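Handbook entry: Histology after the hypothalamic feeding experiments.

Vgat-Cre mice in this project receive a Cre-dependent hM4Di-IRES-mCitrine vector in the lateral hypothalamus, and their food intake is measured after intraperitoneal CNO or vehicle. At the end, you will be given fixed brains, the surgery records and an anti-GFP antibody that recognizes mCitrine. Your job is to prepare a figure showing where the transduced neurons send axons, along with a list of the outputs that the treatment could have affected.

Read the stained axons as a projection map in the ordinary way. That reading becomes unsafe when the stained tag is fused to the receptor, because axons carrying little receptor can go unseen while their cell bodies are inhibited. In this vector, the IRES causes mCitrine to be translated as a separate protein. It fills the cell independently of receptor trafficking, so these brains already contain a suitable tracer.

1. Copy the full construct name from the surgery record into the figure legend, so that readers know which protein was mapped.
2. Cut an evenly spaced series through each brain. Sampling only the expected targets would leave other outputs unexamined.
3. Stain with anti-GFP, and include tissue from an uninjected mouse. Amplification brings out thin axons, and the uninjected tissue establishes background.
4. Outline the labeled cell bodies on atlas plates and record any spread beyond the lateral hypothalamus. Transduced neighbors contribute their own axons to the map.
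5. Image matched levels with the same settings in every mouse, so that differences in brightness do not come from the microscope.
6. Score each region as having dense, moderate, sparse or undetected label. Inspect it at high magnification, because smooth bundles may only be passing through, whereas branching, beaded axons suggest a terminal field.
7. List the innervated regions as outputs potentially affected by CNO. Include the sparse ones, since a systemic ligand acts on the cell bodies that supply them all.
8. Keep the conclusion anatomical, for example, "mCitrine-positive axons were densest in the following regions." Showing that release fell or was spared at a given target takes a functional measurement, which this figure does not require.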